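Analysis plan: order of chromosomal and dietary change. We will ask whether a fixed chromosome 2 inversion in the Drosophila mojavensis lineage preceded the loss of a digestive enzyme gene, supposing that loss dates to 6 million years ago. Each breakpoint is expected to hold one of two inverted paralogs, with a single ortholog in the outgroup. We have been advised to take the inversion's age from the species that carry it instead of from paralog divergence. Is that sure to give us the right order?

It is dependable but not certain. It normally contains the inversion's origin, spans a few million years, and is only as good as the species dates, so it cannot order events that both fall inside it.

We will use it because Drosophila inversions can split pairs that duplicated earlier, even when the outgroup has one copy. Paralog divergence then makes the inversion too old, which here would favor putting it before the gene loss. Support for that age gap amounts to synonymous divergence in one gene pair, but the species-based interval works whether prior duplication or clock error causes a mismatch.

On a dated tree, the carriers' common ancestor will set the younger limit, and their split from the closest noncarrier the older. After confirming co-orthology with a gene family tree, we will divide synonymous divergence by 0.0222 to obtain millions of years. A date inside the interval will be a working estimate, and a clearly older one will be listed separately as the duplication's age.

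We will assign an order only if the whole interval lies on one side of 6 million years, and otherwise report the order as unresolved.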